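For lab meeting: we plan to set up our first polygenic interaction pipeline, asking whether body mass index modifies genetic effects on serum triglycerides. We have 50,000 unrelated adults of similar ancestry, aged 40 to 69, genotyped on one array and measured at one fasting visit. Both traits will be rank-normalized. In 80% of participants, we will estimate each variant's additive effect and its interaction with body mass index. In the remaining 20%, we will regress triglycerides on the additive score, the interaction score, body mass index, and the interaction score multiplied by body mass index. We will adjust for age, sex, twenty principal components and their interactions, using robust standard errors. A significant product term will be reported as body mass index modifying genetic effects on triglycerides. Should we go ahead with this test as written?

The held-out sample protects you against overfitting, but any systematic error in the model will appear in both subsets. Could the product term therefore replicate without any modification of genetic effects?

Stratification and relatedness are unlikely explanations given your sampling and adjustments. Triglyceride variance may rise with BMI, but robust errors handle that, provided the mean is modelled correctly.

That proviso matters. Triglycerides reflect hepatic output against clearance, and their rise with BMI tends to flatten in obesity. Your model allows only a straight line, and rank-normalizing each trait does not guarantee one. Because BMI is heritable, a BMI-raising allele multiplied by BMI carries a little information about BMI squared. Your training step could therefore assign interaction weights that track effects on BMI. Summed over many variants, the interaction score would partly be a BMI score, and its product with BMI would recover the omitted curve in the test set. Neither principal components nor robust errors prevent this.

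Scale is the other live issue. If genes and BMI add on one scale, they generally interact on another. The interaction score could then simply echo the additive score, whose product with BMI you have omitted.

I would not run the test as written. Before choosing a repair, though, what if an interaction exists and runs the other way? Both traits are heritable, and lipid metabolism could plausibly alter genetic effects on weight. BMI would then include a genetic value times triglycerides. Training would load the interaction score with that same genetic value, and multiplying by BMI would give its square times triglycerides. A square is never negative, so the predictor would track the outcome it contains. Neither a spline nor robust errors would remove that bias.

Keep the split, but also train an additive polygenic score for BMI and use it in the product, since it does not carry the offending term. Retain measured BMI, allowing for curvature, and both existing scores as main effects. Repeat the scans and test with the traits exchanged, using a threshold corrected for both directions.

This costs power, so confirm that each exposure score predicts its trait in the held-out sample. Report a one-way result as directional evidence on the rank-normalized scale, provided the opposite test is adequately powered. A signal found only with measured BMI remains unresolved. I trust the algebra, although it cannot tell me how much bias your data contain.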